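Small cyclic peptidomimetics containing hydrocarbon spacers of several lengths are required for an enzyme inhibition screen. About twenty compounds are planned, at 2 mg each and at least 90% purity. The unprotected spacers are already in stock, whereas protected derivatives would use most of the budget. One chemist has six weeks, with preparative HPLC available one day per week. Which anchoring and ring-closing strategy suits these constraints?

Assuming the spacers are amino acids, I'd anchor their nitrogen to indole aldehyde resin and close the lactam on resin, which simplifies purification.

1. Make the allyl esters cheaply with allyl alcohol and tosic acid.
2. Load by reductive amination at about 0.3 mmol/g to limit dimerization, using 50 µmol per compound.
3. Acylate with HATU and extend by Fmoc chemistry.
4. Remove allyl with palladium(0)/phenylsilane, then remove Fmoc.
5. Cyclize overnight with PyBOP (3 equivalents) and DIPEA (6), then cleave with TFA.

Alternatively, load unprotected spacers (20 equivalents) in 3:2 acetic acid/methanol over plentiful 3 Å sieves (orthoformate can load poorly here), decanting before reduction. Protect with Fmoc-OSu, then trityl chloride, removing trityl before cyclization with acetic acid/methanol/triisopropylsilane (80:15:5).

Pilot the shortest and longest spacers first, leaving four HPLC days for five compounds each. If dimers dominate, Fmoc-protect the spacers yourself, assemble on 2-chlorotrityl resin, and cyclize in solution at 1 mM or below.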